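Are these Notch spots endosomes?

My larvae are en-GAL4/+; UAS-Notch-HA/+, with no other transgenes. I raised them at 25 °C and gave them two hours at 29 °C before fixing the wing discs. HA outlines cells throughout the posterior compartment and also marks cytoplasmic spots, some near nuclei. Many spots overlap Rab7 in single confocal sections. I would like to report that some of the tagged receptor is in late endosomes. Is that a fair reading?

Your genotype contains no Gal80ts, so GAL4 has been driving expression throughout disc development. The two warm hours may have raised its activity somewhat, but they did not start expression. Your reading is reasonable.

Puncta need a different interpretation when Gal80ts holds expression off until a brief temperature shift. About two hours after that release, Notch can be visible in scattered cells while still in perinuclear endoplasmic reticulum, which is easily confused with endosomes. Your discs instead contain protein of all ages, including receptor that has had plenty of time to reach the surface and be internalised.

Finish with a standard colocalisation analysis. Check single-stained controls for bleed-through, and set the HA background from the anterior compartment. Identify HA spots in individual optical sections, then count the fraction associated with Rab7 in each disc. Repeat with one channel shifted sideways within the tissue to estimate chance overlap. If the real overlap clearly exceeds that, report that a pool of the receptor lies in Rab7-positive late endosomes, without assigning every spot that identity.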